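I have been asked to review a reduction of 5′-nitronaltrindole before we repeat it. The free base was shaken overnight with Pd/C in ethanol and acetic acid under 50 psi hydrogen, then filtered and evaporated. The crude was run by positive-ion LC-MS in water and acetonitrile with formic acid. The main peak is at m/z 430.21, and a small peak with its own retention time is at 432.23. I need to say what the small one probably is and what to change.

My first thought is over-reduction, since the difference is 2.02 Da. Is there any reason to distrust that here?

Phenolic morphinans can pick up chlorine when hydrogenated over Pd/C in HCl buffer. That would put a byproduct at 464.17, with a partner at 466.17 about one-third as intense. But it requires a chlorine source. This substrate went in as the free base, the acid was acetic, and nothing in the workup supplied chlorine. That problem does not apply, and I have no reason to change the acid.

So I will take the ordinary reading. The main peak fits the amine. The small one elutes separately, so it is not just an isotope peak of the product, and its mass fits the addition of two hydrogens. Opening of the ether bridge is plausible, although I would need NMR to establish the site.

For the repeat, I will keep the same reagents, sample earlier, and stop once the nitro compound at 460.19 and any hydroxylamine at 446.21 are gone. The present batch can be purified as usual.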